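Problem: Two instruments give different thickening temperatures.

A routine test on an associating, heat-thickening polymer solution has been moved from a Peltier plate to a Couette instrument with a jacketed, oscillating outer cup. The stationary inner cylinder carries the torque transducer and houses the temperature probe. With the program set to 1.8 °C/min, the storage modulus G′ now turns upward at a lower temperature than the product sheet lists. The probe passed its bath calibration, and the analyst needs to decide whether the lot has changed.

Possible cause: The inner cylinder is heated through the sample, so its probe may be cooler than the liquid throughout the ramp. A probe 40 seconds behind would read 1.2 °C low at this rate. Calibration in a steady bath cannot reveal such a delay.

Action: Before judging the lot, test fresh portions at 0.2, 0.4, 0.9 and 1.8 °C/min. Graph the upturn temperature against rate to learn the direction of the drift. Use only the slow rates that agree with each other, and write one of them into the procedure. Compare the lot with retained reference material at that rate.

Confirmation: Place a thin thermocouple in the liquid and compare it with the display during heating. Do this on each instrument, because the probe explanation is unconfirmed, not all labs see the same behavior, and other probe positions can reverse the error.

Reporting: If the upturn holds its position from 1 to 30 rad/s, list it as a pre-gel onset. The solution can still be clear and ungelled at that temperature.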